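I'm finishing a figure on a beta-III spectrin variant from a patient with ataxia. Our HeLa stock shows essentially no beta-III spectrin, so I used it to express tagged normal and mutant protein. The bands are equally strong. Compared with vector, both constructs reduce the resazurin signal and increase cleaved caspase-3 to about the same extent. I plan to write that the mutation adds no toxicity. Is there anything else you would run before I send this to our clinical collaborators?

That sentence could clear a harmful variant by mistake. Your normal construct is already killing cells, possibly because it adds to beta-II spectrin, a widely expressed paralog. Any toxicity peculiar to the mutant could be hidden behind that effect. You need to see whether removing the paralog spares only the cells given normal protein.

Begin by measuring beta-II spectrin and any other paralog that overlaps with or binds beta-III. Include cerebellar material if you can get it. Knockdown is worthwhile only for paralogs appreciably expressed in your host.

Then run your three plasmids in two backgrounds, control siRNA and paralog siRNA. Seed at roughly 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the following day. Wait 24 hours, apply 1 µg/mL plasmid with Lipofectamine 2000 overnight, and let the cells recover for another 24 hours. These doses may need tuning. In particular, depleted vector cells will be short of both spectrins and must remain healthy.

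Collect your usual resazurin and caspase measurements, with companion blots to show that the paralog is still down and the constructs are still matched. Normalize every value by dividing by vector from its own siRNA background. Repeat on separate days and test the construct-by-siRNA interaction, which asks whether the mutant's distance from normal changes with knockdown. An independent siRNA should give the same answer.

If only the mutant remains toxic, you have support for a toxic gain of function, because simple inactivity would resemble vector. Should both remain toxic, examine the knockdown and try a range of expression levels.

The precedent for this is slim and comes from outside the spectrins, and altered binding between paralogs could matter as well as total activity. Before making a clinical claim, compare patient-derived cells with corrected ones and see whether reducing the mutant protein rescues them.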